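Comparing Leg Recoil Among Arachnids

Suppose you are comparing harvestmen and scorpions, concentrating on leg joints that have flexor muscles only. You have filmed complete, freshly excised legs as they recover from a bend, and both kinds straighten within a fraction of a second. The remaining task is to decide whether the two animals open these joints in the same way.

Matching speeds can conceal different mechanisms. Excision disconnects a leg from body pressure, but a constricted basal segment, or coxa, may keep hemolymph inside. Flexion then pressurizes the fluid, which reopens the joint much as a spring would.

Work through each species separately, using fresh, relaxed material in buffered saline. Avoid ethanol fixation, which shortens muscles. Examine the coxal opening, and film comparable bends first on the body, with and without added trunk pressure, and then after detachment.

The next two cuts matter most. Take off the coxa and retest. A leg that relies on retained fluid may now need seconds to straighten. Then sever the segments on either side of one joint at their midpoints, leaving both ends open. Rapid recovery in this piece supports elasticity. If it recovers, slit the ventral membrane without harming the dorsal hinge. Loss of recovery identifies the membrane as the probable spring.

This approach rests on limited observations of millipedes and centipedes, and cutting injures tissue. Confirm your interpretation by measuring torque across joint angles at controlled pressures.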